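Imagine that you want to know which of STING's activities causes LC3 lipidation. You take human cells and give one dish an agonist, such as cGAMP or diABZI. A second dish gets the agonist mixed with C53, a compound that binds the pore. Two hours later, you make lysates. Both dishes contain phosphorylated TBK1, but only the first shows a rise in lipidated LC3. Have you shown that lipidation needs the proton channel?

You have not, and the reason is location. STING normally moves from the ER through the Golgi into vesicles, and those vesicles host most of the lipidation. When C53 is there from the outset, STING can get stuck in puncta before the Golgi. It still activates TBK1 there, so your reassuring control says nothing about transport.

The remedy is to give STING a head start. Using agonist alone, fix cells at 0, 30, 60, 90 and 120 minutes, and stain STING and GM130. For each cell, divide the STING intensity overlapping the Golgi by the total. Find when that fraction peaks while LC3 puncta are still absent, often at 30 to 60 minutes. That is when you add C53. Leave it on, and harvest two hours after stimulation. If you wait until lipidation has saturated, C53 will not undo it.

Not every laboratory sees the trapping, so look for it in your own cells. Above all, use confocal imaging to verify that STING enters and leaves the Golgi under your delayed treatment.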